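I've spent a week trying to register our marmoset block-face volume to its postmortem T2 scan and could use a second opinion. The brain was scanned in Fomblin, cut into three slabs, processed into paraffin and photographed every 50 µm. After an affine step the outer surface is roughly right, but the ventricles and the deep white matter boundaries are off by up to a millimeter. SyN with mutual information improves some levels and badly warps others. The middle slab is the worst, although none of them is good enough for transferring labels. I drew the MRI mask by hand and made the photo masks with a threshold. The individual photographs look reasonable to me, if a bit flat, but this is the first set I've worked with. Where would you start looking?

I'd start with the photographs and their masks. Paraffin is translucent, so flat-looking images often include tissue below the cut. A threshold then enlarges the outline and fills in ventricles, and SyN distorts the anatomy to match. Overlay a few masks on stained sections from the same levels, or reslice the stack and look for boundaries trailing along the cutting axis. If you find this, redraw every fifth to tenth mask around the sharp surface tissue and interpolate.

Next, make sure each slab has its own transform, since they shrink and tilt independently. Crop the MRI to match each, then run rigid and affine steps. The middle slab has two cut faces and probably the most ventricle, so check its position and allow for tissue lost in trimming.

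Also compare the ventricles. They can be dark with Fomblin or bright with trapped fluid on T2, and may collapse during processing. Treat them identically in both masks.

Then retry the middle slab using ventricle and white matter labels alongside mutual information, with bias correction and stronger smoothing of the deformation. If label-driven registration works, weak image contrast was probably the obstacle. Failing that, place 20 to 30 landmarks per slab in BigWarp and fit a thin-plate spline, keeping a few extra aside to measure error before transferring labels.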